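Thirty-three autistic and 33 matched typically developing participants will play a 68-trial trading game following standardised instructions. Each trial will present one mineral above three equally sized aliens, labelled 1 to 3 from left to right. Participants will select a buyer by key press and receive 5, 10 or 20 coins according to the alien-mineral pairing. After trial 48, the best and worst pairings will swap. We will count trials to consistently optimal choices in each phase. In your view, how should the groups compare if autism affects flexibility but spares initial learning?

The first 48 trials measure how quickly participants learn the pairings, while the last 20 measure how readily they abandon them. Twenty trials is a fairly short window, but a fall from 20 coins to 5 is an unmistakable signal, so relearning can begin at once. Anyone who never reaches criterion should be retained as a censored observation. The informative comparison is the interaction between group and phase.

If autism affects flexibility alone, both groups should reach consistently optimal choices in a similar number of trials initially. After the swap, the autistic group should need more trials, chiefly because they keep choosing the formerly best buyer for longer.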